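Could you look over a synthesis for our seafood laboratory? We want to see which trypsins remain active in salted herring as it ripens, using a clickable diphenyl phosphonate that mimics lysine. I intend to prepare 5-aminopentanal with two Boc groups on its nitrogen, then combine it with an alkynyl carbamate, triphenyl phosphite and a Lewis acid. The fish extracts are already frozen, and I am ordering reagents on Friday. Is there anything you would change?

Change the aldehyde to 5-azidopentanal. The doubly Boc-protected compound gives 5% or less in this condensation, possibly because the Lewis acid removes one Boc and lets the chain cyclise. The azide should give about 60–70%, even with your alkynyl carbamate, but precedent is limited, so try a small batch first. For triphenyl phosphite, use catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, without reductants. Then release the amine with polymer-supported triphenylphosphine in THF, with water for hydrolysis, over about 72 hours. Small azides can explode, so use a shield and never distil them.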